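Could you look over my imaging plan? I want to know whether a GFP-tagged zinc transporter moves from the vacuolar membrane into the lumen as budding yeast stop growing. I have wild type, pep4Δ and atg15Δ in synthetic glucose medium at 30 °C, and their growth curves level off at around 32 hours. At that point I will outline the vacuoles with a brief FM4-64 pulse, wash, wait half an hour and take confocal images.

Allow about 3 hours after washing for wild type. Half an hour suits log phase, but early stationary cells deliver FM4-64 much more slowly, so you would be outlining compartments along the route. Both mutants are slower still and often remain incompletely labelled at 3 hours. Pilot 3, 4 and 5 hours in spent medium, and choose each strain's shortest chase giving rims that match transmitted light. Then stagger the pulses to image everything at 32 hours. These timings rest on limited evidence, so if mutant rims stay unclear, locate those vacuoles independently.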